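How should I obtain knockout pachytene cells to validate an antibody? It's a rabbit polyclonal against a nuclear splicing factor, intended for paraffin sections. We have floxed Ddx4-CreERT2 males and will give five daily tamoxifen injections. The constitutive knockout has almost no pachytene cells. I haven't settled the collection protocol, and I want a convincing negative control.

Best answer: Your control is a state that you induce but that may not last. Whenever something is removed soon after it forms, a late look can suggest that it never existed. In bacteria making the brown pigment pyomelanin, the precursor can peak at first colour and be nearly gone from a dark culture, probably because it oxidises.

Your short-lived material is the protein-free spermatocyte. The constitutive phenotype warns that such cells may die without replacement. Weeks later, the survivors could mostly be undeleted cells, and their correct staining would make you discard a good antibody as nonspecific.

You needn't wait for divisions to dilute the protein, because spermatocytes can clear one within days. Fix testes 0, 2, 4, 6 and 8 days after the final injection, with tamoxifen-treated controls. Identify mid-to-late pachytene cells with SYCP3 and H1t, count them per tubule, and confirm depletion independently, ideally with an established antibody. Use the earliest day with mostly negative cells and nearly normal counts. Day 2 is a reasonable first guess.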